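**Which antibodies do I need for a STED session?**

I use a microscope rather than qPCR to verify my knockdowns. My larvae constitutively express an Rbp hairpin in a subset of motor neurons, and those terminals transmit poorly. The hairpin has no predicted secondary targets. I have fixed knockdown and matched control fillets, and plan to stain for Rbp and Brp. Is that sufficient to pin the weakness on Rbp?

**Accepted answer**

Staining for the target is the standard check, but it leaves you blind to partners disappearing with it. Prolonged Rbp RNAi can strip away roughly two thirds of Unc-13A, nearly what targeting unc-13 achieves. A clean sequence search cannot exclude this.

Stain for Unc-13A first, then Cac and Rim. Using identical acquisition settings, sum each partner's intensity inside every Brp-defined active zone and compare genotypes across animals. Claim preservation only where confidence intervals exclude substantial loss. If partners are reduced, attribute the weakness to the combined perturbation.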